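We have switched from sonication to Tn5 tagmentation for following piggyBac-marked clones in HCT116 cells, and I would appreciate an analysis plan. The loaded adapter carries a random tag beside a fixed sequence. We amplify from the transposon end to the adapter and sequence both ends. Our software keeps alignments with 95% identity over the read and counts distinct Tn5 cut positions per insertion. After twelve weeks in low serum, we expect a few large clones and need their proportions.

Your cut positions are shear lengths by another name, and they reach your counter only after a whole-read identity filter. Changing the fragmentation has therefore left two weaknesses in place.

The filter can do the greater damage. Wherever Tn5 cuts, reads from a given insertion begin in the same genomic flank. A local difference from the reference can push nearly all of them below 95%, so a leading clone goes missing and the rest expand to fill its share. In addition, only so many cut positions lie within amplifiable distance. Large clones reuse them, and statistical correction may not recover the shortfall.

Start by copying each random tag into the read name before trimming, rejecting reads whose fixed sequence is wrong. Run paired BWA-MEM alignment and apply no overall identity threshold. Accept a read when its first three genomic bases match perfectly and at least 60 bases align. In repeats, also demand high mapping quality. Keep ambiguous reads in a separate report, because grouping them can manufacture large sites. Combine coordinates within about seven bases, checking that wider windows barely change the number of sites.

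For each insertion, divide its distinct tags by the sum of those counts over all insertions. Put the read and cut-position fractions alongside. If the last is much lower for a leader, suspect saturation. For clones around 1–10%, position counts may be just as good.

Support for this approach comes from sheared libraries in one cell line, so validate it with your chemistry. Tagment clones with independently measured copy number k and look for k major sites near 1/k each. Blend a single-copy clone with polyclonal DNA over 0–100%, including 50% and 75%. Pick the mapping quality threshold and other settings that minimize mean squared error, confirm that no individual clone drops out, and lock them before analyzing week twelve.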